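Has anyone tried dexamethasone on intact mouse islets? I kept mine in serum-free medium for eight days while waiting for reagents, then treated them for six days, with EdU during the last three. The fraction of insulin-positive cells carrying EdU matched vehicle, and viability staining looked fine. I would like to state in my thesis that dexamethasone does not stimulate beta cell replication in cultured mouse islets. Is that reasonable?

You can only say that treatment begun on day 8 produced no increase. Purified adult rat beta cells without serum can lose their proliferative response to glucocorticoids by day 6 and still look healthy. Whether intact mouse islets do this is unestablished, so test it.

Split fresh preparations between day 1 and day 8 starts. Give both six days of treatment, EdU for the last three, and their own age-matched vehicles. If only the early group responds, the wait hid the effect. If neither does, verify dose, glucose and EdU detection before concluding.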